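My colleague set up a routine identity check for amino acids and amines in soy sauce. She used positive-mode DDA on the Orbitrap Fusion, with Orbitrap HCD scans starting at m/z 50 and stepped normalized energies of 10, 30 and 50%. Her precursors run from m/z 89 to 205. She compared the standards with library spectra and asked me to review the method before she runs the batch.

Most people would start at m/z 50, and here that is right. Trouble arises on a Fusion when needed fragments exceed roughly five times the first mass, which is why methods including larger metabolites start near 85. Labs differ on that effect, so check with a heavy standard if the panel ever expands. Her largest precursor is 205, comfortably below the approximate limit of 250. Raising the start would only discard useful fragments at 70, 72 and 84. She should run the batch as written.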